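A farm epidemiologist would naturally trust a count of herds given medicated feed if mill invoices and interviews matched. However, products bought directly from veterinarians appear on no mill invoice and may go unmentioned by farmers. Both sources then overlook the same herds.

A geneticist may similarly trust two gene-disabling methods that both immobilise flies. Yet mutants born without the gene can move normally, possibly because each method causes unrelated harm with the same appearance. Agreement is weak evidence when both tests can give the same false answer.

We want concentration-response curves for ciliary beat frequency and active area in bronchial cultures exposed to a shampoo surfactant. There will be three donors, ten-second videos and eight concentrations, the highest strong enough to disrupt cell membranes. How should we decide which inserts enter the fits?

It is tempting to let one output screen the other, but outputs derived from one signal inherit its errors together.

| Case | Apparent confirmation | Weakness | Outside evidence |
|---|---|---|---|
| Herds | Interviews match invoices | Both omit direct sales | Veterinary records |
| Flies | Two methods agree | Sickness has many causes | Inherited mutants |
| Cilia | Area supports frequency | Both count pixel fluctuations | Tissue health |

Here the error is toward excess activity. Largely dead cultures can score well on both readouts, possibly through debris movement, flattening the curves and hiding toxicity.

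Decide by survival first, because sufficient active area does not prove validity. Collect medium for lactate dehydrogenase (LDH), film, wash, measure resistance and run resazurin. Start with an unvalidated cutoff of 50% of vehicle viability and check it against pilot histology. Exclude inserts below it from both fits when LDH, resistance or histology corroborates destruction. Keep low area values from survivors, since these show ciliary impairment.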